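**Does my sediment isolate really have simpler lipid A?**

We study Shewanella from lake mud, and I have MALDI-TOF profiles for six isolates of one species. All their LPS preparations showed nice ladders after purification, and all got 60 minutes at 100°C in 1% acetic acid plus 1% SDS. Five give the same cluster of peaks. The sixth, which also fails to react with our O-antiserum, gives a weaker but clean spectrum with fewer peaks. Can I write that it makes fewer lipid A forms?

**Best answer**

The antiserum result is what catches my eye. A different O-antigen may come with a different core, and the bond you are trying to break sits where the core meets lipid A. If that isolate cleaves poorly, your peaks may represent just an easily freed minority. The remainder would barely register, leaving the spectrum looking clean. The core explanation is only a suspicion, and other serotypes can behave normally, but a day or two with spare LPS will settle whether yours cleaved.

Start by repeating your hydrolysis on a small scale for all six, including something you know cleaves. Run SDS-PAGE with the same quantity of LPS before and after acid, plus a tenth as much untreated material, and silver-stain it. You want the ladder gone. Anything dimmer than the one-tenth lane implies that around 90% or more has split.

If the ladder hangs on, go to 2% acetic acid with 2% SDS, and then to 4% of each if you must. Hold each mixture at 100°C for about four hours and pull gel aliquots on the hour. Redo the real sample at the gentlest point where the ladder vanishes. Don't move isolates that passed onto the harsher recipe, as you would only damage them.

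If you had to push harder, make a fresh LPS preparation and hydrolyze it by another route, such as 1 M (6%) acetic acid for 1.5 to 4 hours at 100°C. The profiles should agree.

Finally, inspect them for shed phosphate (80 Da), aminoarabinose (131 Da) or fatty acyl chains. Agreement cannot exclude damage common to both routes, so run a spare portion of a well-behaved isolate at both severities too. If your sixth isolate still looks simpler after all that, write it up, giving the hydrolysis conditions for every isolate.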